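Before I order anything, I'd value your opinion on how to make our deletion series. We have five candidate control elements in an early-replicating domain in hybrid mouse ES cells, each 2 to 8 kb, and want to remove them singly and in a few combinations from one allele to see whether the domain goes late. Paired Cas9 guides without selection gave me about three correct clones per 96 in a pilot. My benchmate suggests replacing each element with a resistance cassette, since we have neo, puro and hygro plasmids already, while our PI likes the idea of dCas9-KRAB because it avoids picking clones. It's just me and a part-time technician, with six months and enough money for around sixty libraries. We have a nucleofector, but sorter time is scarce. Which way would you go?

I'd stay with paired Cas9 guides and add transient selection. Resistance cassettes bring active promoters, such as mouse PGK or CAG, that can advance timing and mask a deletion's effect. KRAB spreads heterochromatin, would normally hit both alleles, and doesn't test whether the DNA is required.

Nucleofect Cas9/guide plasmids carrying puro, or co-deliver your puro plasmid. After 24 hours, select at about 1 to 2 µg/ml for 48 hours, then plate sparsely without drug. Use strain SNPs that disrupt the PAM for allele specificity, and test two guide pairs per element by junction PCR on pools before picking. Even at your pilot rate, two plates should give about six clones.

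Keep two independent clones per genotype, checking the deleted allele, the intact homologue, karyotype and puro sensitivity. Target the same homologue throughout, so the other serves as an internal control. Allow six to eight weeks per round, and start combinations before the singles are profiled, since these elements can be redundant.

Five singles and four combinations, with two clones and early/late fractions, take 36 libraries, leaving 24 for parental controls and repeats. Bank BrdU-labelled, fixed cells and sort in a few sessions.

If one deletion proves stubborn, use a floxed cassette and excise it before profiling. If it must stay, use human PGK (verify the species by sequence) with a short, terminated transcript. That rarely shifts timing, but confirm it at your site with a cassette-only control. Save KRAB for asking afterwards whether an element's activity matters.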